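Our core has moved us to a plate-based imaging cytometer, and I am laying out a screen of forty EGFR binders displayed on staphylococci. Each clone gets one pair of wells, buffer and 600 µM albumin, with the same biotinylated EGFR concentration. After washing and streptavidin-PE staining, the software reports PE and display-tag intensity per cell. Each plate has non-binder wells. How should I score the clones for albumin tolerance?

Most people would subtract the non-binder wells, divide albumin by buffer and accept ratios of one or more. The trouble is that a fully tolerant clone may score above one. Albumin at this level can enhance staining of target-binding cells without moving the blanks, so a partly inhibited clone can still make the cutoff. You are using the same staining chemistry as in flow, and a camera gives no protection.

1. Reserve wells on every plate for an unrelated EGFR binder. Confirm that it and the tag have no albumin affinity.
2. Give it both screening conditions and intermediate concentrations, such as 150, 300 and 450 µM. The enhancement is not widely characterized, and this curve measures it on your instrument.
3. Calculate each albumin-to-buffer ratio from background-subtracted PE divided by display.
4. Divide each clone's ratio by the reference's ratio at 600 µM. Scores near one indicate comparable tolerance, and clearly lower scores suggest competition.

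This score is unvalidated and presumes all binders are enhanced proportionally. Retest your shortlist over the full series beside two references, at similar EGFR occupancy if possible.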